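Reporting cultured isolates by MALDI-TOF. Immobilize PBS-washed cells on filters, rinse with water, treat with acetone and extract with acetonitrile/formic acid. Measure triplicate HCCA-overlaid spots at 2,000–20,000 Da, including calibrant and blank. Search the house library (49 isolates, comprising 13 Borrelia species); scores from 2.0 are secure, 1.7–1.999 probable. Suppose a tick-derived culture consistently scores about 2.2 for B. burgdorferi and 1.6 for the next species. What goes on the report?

Your score measures how closely the masses of abundant extracted proteins, many of them ribosomal, match a stored pattern. The other plentiful source of protein in a Borrelia culture is the serum-rich medium, which could suppress bacterial peaks or contribute peaks shared with library entries grown the same way. A matrix blank would not reveal that. However, the PBS wash and water rinse remove most soluble protein and salt, and your result argues against significant carryover. If there were no Borrelia, or medium dominated the spectrum, you would expect poor matches or similar scores across several species. An unrelated contaminant from the tick should likewise match nothing well. Neither readily produces a consistent 2.2 for one species with the next at 1.6.

The other consideration is that the search can only name organisms in the library, so an unrepresented Borrelia would be assigned to its nearest neighbour. To mislead you here, it would have to resemble B. burgdorferi enough to clear the secure threshold while staying well separated from the other twelve species. A very close, rare genospecies might do that, but a missing species would more usually give a lower or less decisive top score. With thirteen species represented and a margin of 0.6, this is an ordinary limit of library identification, and sequencing would only be warranted if the tick species or its origin suggested something unusual.

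I would report: "Borrelia burgdorferi (sensu stricto), identified from tick-derived culture by MALDI-TOF MS; secure species-level identification. Score approximately 2.2 across triplicate spots (secure threshold 2.0); next-best species 1.6. In-house library of 49 isolates representing 13 Borrelia species." The second score falls below even your probable range, so it should not be reported as an alternative identification or as evidence of a mixed culture.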